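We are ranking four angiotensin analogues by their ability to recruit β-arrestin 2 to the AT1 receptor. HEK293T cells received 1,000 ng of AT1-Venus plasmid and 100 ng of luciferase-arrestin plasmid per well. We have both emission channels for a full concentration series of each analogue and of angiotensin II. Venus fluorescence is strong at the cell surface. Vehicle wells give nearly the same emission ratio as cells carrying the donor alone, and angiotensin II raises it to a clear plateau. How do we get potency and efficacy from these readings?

Start with where the light comes from. Every tagged arrestin emits donor light, some of which spills into the acceptor channel. Arrestin bound to a tagged receptor also transfers energy to Venus. If a fraction f of the arrestin is bound, the ratio of acceptor to donor emission is approximately

R = R₀ + kf,

where R₀ is the donor-only ratio and k depends on the tags and their geometry. Random collisions add a small term that cancels when vehicle is subtracted.

Call the bound fraction f₀ in vehicle and f(L) at ligand concentration L. Net basal BRET is then about kf₀, and the ligand response is

ΔBRET = k[f(L) − f₀].

An agonist can therefore reveal only the recruitment that has not already happened. With a constitutively active receptor such as P2Y1, excess receptor can push f₀ close to its ceiling and erase the response. That case shows a raised baseline that an inverse agonist lowers, and it calls for diluting receptor DNA at fixed arrestin.

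Here the vehicle ratio nearly equals the donor-only ratio despite plentiful receptor. Thus f₀ is close to zero, and the rise with angiotensin II confirms that the tags can report binding. Keep the transfection and analyse the data as usual.

1. Divide acceptor emission by donor emission for each well.
2. Subtract the mean vehicle ratio from the same plate and read time.
3. Fit each series to ΔBRET = Emax × Lⁿ / (EC50ⁿ + Lⁿ), where n is the Hill slope.
4. Report EC50 as potency. Divide each Emax by that of angiotensin II to obtain relative efficacy in this assay.
5. Summarise the estimates across independent transfections, and flag any curve that does not reach a plateau, since its parameters will be poorly defined.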